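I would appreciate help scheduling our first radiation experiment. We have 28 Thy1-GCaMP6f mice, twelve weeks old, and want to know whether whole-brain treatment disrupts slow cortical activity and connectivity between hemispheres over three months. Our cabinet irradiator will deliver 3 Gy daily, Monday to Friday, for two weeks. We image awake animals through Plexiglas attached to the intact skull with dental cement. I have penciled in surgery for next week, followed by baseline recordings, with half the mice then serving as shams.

Move the surgery to after the last fraction, and cancel the baseline recordings. Your X-ray course can reduce the optical quality of a window that is already cemented on. Added blur and background would lower ΔF/F, and noisier traces would weaken correlations between hemispheres, giving you the very deficit you are looking for. Since only treated mice would have exposed windows, stable shams would offer false reassurance.

Here is the schedule I would use.

1. Randomize now, with 14 mice per arm. The shams become your measure of normal cortex.
2. Run the ten fractions on unoperated animals, anesthetizing shams equally often. The second Friday is day 0.
3. Place windows in both arms between about days 7 and 14, mixing the arms on each surgery day. That delay is only a working suggestion, so wait longer for sore scalps or low weight.
4. Once they have recovered, give them a week of head fixation training.
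5. Record everyone around days 28, 56, and 84. Include shams every time, or aging mice and aging windows could pass for progressive injury.
6. Begin each session with raw fluorescence and reflectance images at locked settings, and score how sharp the vessels are.
7. Apply hemoglobin correction, then compare connectivity and spectra between arms, examining 0.5–4 Hz separately from slower activity. A band-specific drop above the noise floor points toward the brain, while an even drop should send you back to the window images. Remember that halving power lowers amplitude by only about 30%.

You do lose the precision of paired measurements, and the evidence behind this precaution is preliminary, with no established size or dose threshold. If you decide you must have baselines, first demonstrate that treated and sham windows remain optically alike on living mice for all twelve weeks. Otherwise, any decline seen through an irradiated window will need electrophysiology or a fresh cohort to support it.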